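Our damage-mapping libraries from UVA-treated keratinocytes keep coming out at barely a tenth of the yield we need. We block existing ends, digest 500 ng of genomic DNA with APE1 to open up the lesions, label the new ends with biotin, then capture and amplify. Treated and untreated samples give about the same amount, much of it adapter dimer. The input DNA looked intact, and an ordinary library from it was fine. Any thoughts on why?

Most likely APE1 has little to cut. UVA mainly produces pyrimidine dimers and 8-oxoG, which need a glycosylase first. Your libraries are probably background, with adapter dimer reflecting scarce insert.

- For 8-oxoG, add Fpg, and for dimers, T4 PDG. Follow either with EndoIV to leave a labelable 3′-OH, keeping the blocking step first.
- Harvest immediately on ice, since 8-oxoG repair is fast.

Before making more libraries, run treated and untreated DNA on an alkaline gel, with and without each glycosylase. Treated DNA should shorten more with enzyme. If it doesn't, check your dose and harvest time.

Also nick some DNA with a nicking endonuclease after blocking and carry it through. Poor yield there points to labeling or capture. Once you have signal, reduce the adapter and add a 0.8× bead cleanup.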